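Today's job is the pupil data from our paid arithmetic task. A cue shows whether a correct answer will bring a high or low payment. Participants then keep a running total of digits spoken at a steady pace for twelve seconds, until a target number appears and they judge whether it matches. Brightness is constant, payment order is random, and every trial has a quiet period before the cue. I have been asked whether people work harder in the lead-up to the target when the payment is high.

These traces come from a pupil following mental work with a lag of around a second. When the work continues for many seconds, diameter has time to catch up, and a sustained difference in effort becomes a difference in size.

When would an average mislead me? That happens when people wait briefly for a predictable target and mobilise only at the end. Little size difference has built up, so the better measure is a slope fitted from about −700 to +300 ms around onset.

My participants, though, are adding for twelve seconds. They cannot postpone that work, and their pupils have ample time to respond. A final slope could be flat in both conditions even with one trace well above the other.

I'll use ordinary baseline-corrected means. After removing blinks, I'll average from two seconds into the digits until the target, subtract the pre-cue level, and compare payments within participants. I'll also plot the full traces for drift and look at accuracy, since money can enlarge pupils through arousal as well.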